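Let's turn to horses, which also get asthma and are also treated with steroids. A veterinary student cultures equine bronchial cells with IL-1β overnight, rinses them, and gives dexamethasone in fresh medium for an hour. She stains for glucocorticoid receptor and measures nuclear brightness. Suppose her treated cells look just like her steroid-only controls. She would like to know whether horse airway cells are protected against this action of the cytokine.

Calling them protected would credit the species with something the rinse could explain. Even in a susceptible lung line, expect a drop of about 30% only when IL-1β is present both beforehand and alongside the steroid. Either exposure alone does little that is detectable. An effect built over hours can vanish within one.

She should compare cytokine before, during, both and neither, rinsing identically and dividing each nuclear signal by the steroid-only value. The 30% comes from one cell line, so her continuous arm must establish whether horse cells respond.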